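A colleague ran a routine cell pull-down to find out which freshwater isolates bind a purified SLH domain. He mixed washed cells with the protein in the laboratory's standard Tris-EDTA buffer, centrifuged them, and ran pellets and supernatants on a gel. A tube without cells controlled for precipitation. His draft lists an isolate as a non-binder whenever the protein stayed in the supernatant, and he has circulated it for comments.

The precipitation control is useful, but the negative calls should read "unresolved." Every tube contained EDTA, which can release lipopolysaccharide and S-layer material. Protein in the supernatant could therefore mean either that the isolate has no ligand or that its ligand came off. Being Gram-negative does not settle the matter, since an SLH domain can attach to cells lacking its conventional wall ligand.

The essential repair is to split every culture and repeat the pull-down in Tris with and without EDTA, matching cell density and protein input. He should check cell integrity microscopically, because wall fragments can also bind and sediment. A binding-site mutant, first shown not to pellet with the native host, will help test surprising positives.

Specific binding to untreated cells puts an isolate in the range, whatever happens with EDTA. Only failure under both conditions supports reporting no detectable binding.

This concern comes from limited imaging evidence, and the repeat will show whether it affects his protein. A band lost with EDTA would not identify the ligand, and could also reflect a need for divalent cations.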